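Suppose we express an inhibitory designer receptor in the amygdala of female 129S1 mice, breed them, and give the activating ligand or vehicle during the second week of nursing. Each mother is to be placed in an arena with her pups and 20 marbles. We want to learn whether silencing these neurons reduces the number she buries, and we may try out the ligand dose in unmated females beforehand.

Most people would subtract the silenced group's mean from the control mean and read a difference near zero as no effect. Consider how those counts arise.

Let controls bury B marbles on average, and let silencing remove a fraction f of that burying. The expected difference is f × B. Since counts cannot be negative, it can never exceed B.

Now B depends on who is in the cage. In healthy C57BL/6J dams, the presence of pups holds it near one. Halving burying then changes the count by half a marble, which is easily lost among animals that often score zero. Swapping between home and novel cages leaves B low, whereas removing the litter raises it in both. Whether 129S1 mothers share this pattern is something to establish before committing animals to surgery.

Nor is f necessarily the same in all females. Repeated low-dose citalopram brings separated C57BL/6J dams down to about their with-pup level, but has no detectable effect in unmated females. A null result in unmated mice is therefore insufficient grounds to abandon a dose for mothers.

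The procedure follows from these two terms.

1. Estimate B on the intended postpartum day in five to eight untreated 129S1 dams with pups and a similar number without.
2. For separated tests, put the dam on 5 cm of sawdust and keep her litter warm in another room.
3. Wait 30 minutes, add 20 marbles, and after 20 minutes count those at least two-thirds covered.
4. Estimate f in mothers as 1 minus the ratio of silenced to control means. Match injection timing and separation across groups, and include ligand-treated dams lacking the receptor.

If the pilot shows zero to two marbles with pups and clearly more without, run the silencing experiment with litters removed and report its effect on burying during pup separation.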